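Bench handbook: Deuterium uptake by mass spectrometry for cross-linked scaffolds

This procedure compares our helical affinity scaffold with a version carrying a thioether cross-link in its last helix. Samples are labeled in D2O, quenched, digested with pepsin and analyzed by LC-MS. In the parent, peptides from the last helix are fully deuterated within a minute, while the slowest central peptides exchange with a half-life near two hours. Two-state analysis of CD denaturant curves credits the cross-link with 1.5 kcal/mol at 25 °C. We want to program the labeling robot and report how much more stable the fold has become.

1. Find the cross-link on the parent's uptake map before choosing times. This decision matters most. The last helix exchanges long before the center, so the modification acts on a labile segment outside the core.

2. Plan for nearly unchanged core uptake. The CD value predicts roughly thirteenfold slowing through exp(ΔΔG/RT), but regard that as the most you are likely to see. CD responds to all helical structure, and a stabilized outer helix can displace the curve even when core opening hardly changes. A good two-state fit does not exclude this.

3. Program identical times for both proteins, concentrated between 30 minutes and six hours. Stretching the variant's times thirteenfold could miss most of its uptake. Include one-day and three-day samples in case the gain really is large.

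4. Add the shortest labeling times the robot can reproduce, from seconds to a few minutes. The largest differences may lie near the cross-link, and they could disappear before the main series begins.

5. Match buffer and temperature to the CD work, check for self-association, and run replicates with fully deuterated controls. Small rate differences require precision of about 5%, which uneven back-exchange can spoil.

6. Fit the slowest phase of identical core peptides, since each peptide mixes amides with different rates. Check for EX2 behavior, which is supported by isotope envelopes that move gradually without splitting. Then calculate ΔΔG = RT ln(k_parent/k_variant). Intrinsic rates cancel for identical sequences under identical conditions.

7. Report this as the estimate of global gain, and describe the last helix separately. Whole-protein uptake would blend the two effects.

8. If the core gain falls well below the CD figure, test the last helix by limited proteolysis. Slower cleavage supports local stabilization, which may still be useful. The evidence for this interpretation is narrow, so measure each new construct and apply no fixed correction to CD values.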